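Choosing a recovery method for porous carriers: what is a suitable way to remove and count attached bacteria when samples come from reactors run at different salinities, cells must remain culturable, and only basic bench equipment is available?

I'd use vortexing plus mild bath sonication in diluent matched to each reactor's salinity, followed by plate counts. Matching the salt in the rinse, diluent and agar matters because osmotic shock could otherwise look like a difference between reactors. Filter-sterilized reactor liquid or the medium's salts without carbon both work.

Take at least three carriers per reactor and dip each gently three times to remove loose cells. Cut soft carriers into pieces, or gently crush brittle ones, to open the pores. Put each in 10 mL of diluent with about 1 g of sterile 2 to 3 mm glass beads. Vortex for one minute, sonicate for two minutes in a cleaning bath kept near room temperature, and vortex for another 30 seconds. Collect the liquid, repeat twice with fresh diluent, and pool.

Make tenfold dilutions and spread 100 µL on a suitable agar, such as salt-adjusted R2A for heterotrophs. Incubate near reactor temperature and count until numbers stop rising, often 7 to 14 days at high salinity. Bag the plates so that drying doesn't concentrate the salt. Report CFU per carrier or per gram of dry carrier, since pore area is hard to define.

Before the main run, plate successive extracts separately from the lowest and highest salinities, because salt can change how firmly biofilm holds. Stop when another round adds less than about 5 to 10% of the total. Also process some already dispersed cells, and shorten sonication if their count falls.

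Without a bath, use three rounds of two-minute bead vortexing. For sponges, repeated squeezing in a sterile bag of diluent often works better. If your targets grow poorly on agar, as nitrifiers do, count by most probable number in salt-matched liquid medium.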